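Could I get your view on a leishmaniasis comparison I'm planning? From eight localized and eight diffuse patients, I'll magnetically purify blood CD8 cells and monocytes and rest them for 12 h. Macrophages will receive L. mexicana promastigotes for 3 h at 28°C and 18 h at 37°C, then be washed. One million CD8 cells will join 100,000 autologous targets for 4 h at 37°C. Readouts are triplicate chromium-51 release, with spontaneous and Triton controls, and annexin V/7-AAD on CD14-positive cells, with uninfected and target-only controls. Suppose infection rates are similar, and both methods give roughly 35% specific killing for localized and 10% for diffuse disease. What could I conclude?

One possibility is that CD8 cells from diffuse disease die on meeting infected macrophages, so that fewer effectors masquerade as weaker ones. Their deaths would not directly enter either readout, since chromium reports on labelled targets and the cytometry is gated on CD14. They could matter only by reducing the attack. If killing were roughly proportional to effector number, a fall from 35% to 10% would require losing about 70% of the relevant cells almost from the start. Chronically stimulated cells can be prone to apoptosis, but activation-induced death generally takes hours and follows the recognition that triggers granule release. It is therefore unlikely to explain this gap in a four-hour assay starting at ten effectors per target.

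A second consideration is that autologous targets differ between groups along with the effectors. Macrophages from diffuse disease might present antigen less well or resist killing. Similar infection rates remove the most obvious target difference, while the target-only and uninfected controls account for spontaneous death and killing unrelated to infection. A remaining macrophage contribution is possible, but it would affect the explanation for the deficit without removing it.

The supported conclusion is that blood CD8 cells from diffuse disease kill autologous L. mexicana-infected macrophages substantially less effectively than those from localized disease, at about 10% versus 35% under these conditions. Agreement between the two methods makes a readout artefact unlikely. The experiment does not distinguish fewer parasite-specific cells from weaker activity per cell, and it does not establish exhaustion, killing of the parasites themselves, or whether the deficit causes or follows diffuse disease.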